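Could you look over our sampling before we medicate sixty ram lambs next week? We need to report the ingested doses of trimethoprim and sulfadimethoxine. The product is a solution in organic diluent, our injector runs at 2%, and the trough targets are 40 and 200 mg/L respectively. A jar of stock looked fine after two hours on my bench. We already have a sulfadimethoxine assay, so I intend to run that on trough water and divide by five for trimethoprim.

Please add a trimethoprim assay on the trough water. Even when fresh stock looks fine and contains organic diluent, trimethoprim can arrive at a few percent of target alongside nearly all the sulfadimethoxine. Dividing by five could overstate its dose more than tenfold. Precipitation is the likely cause, but the evidence is limited, so measure your own system.

Your stock needs 40 / 0.02 = 2,000 mg/L of trimethoprim, well above its solubility in plain water. Repeat the jar test with farm water at barn temperature for the whole time between renewals.

Then measure both drugs in the stock and at several troughs, before each renewal and roughly 1, 4, 8 and 12 hours later. Divide by the targets, allowing up to about 12 hours for the lines to fill. If trimethoprim alone remains low, try more dilute stock with a 10% injector, or a different formulation, and measure again.

Report each daily dose as the sum of that drug's trough concentration (mg/L) times water drunk (L/kg) over the intervals. Afterwards, flush and keep sampling, as trimethoprim can persist for at least three days.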